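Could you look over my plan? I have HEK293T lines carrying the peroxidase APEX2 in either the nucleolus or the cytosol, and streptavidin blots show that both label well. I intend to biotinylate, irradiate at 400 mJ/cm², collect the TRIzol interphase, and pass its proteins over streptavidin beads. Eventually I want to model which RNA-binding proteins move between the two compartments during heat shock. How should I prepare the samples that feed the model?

A quick run would leave gaps that your model could mistake for absence from a compartment. UV captures little protein, and your beads keep only part of that. Switch to light formaldehyde fixation, which supplies much more.

1. Biotinylate first, because labeling fixed cells blurs spatial specificity.
2. Give the cells 10 minutes in 0.1% formaldehyde in PBS at room temperature, then 5 minutes in 125 mM glycine.
3. Carry the interphase through three TRIzol separations and precipitate it with methanol.
4. Redissolve it in buffer containing 1% SDS, heat for 20 minutes at 95 °C, cool, and add RNase A/T1 overnight.
5. Partition once more, precipitate the organic-phase proteins, and redissolve them for streptavidin capture.

Measure your gain on a pilot blot against equal fractions of UV, uncrosslinked and RNase-free samples. You want RNase-dependent SRSF1 and hnRNP C without actin or histone H3. These few markers cannot guarantee purity across the proteome.

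Exclude glycoproteins before modeling. Some proteins that move may ride on other proteins, so verify direct RNA contact with UV for the important ones.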